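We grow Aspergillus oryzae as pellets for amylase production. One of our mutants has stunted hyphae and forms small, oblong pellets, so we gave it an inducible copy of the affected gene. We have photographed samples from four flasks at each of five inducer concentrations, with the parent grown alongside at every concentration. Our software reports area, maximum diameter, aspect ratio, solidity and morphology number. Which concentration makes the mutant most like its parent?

Start from what the camera records. A pellet is roughly an ellipse with gaps in its edge. If its maximum diameter is D and its aspect ratio is AR, its convex hull has an area near πD²/(4AR). Solidity, S, is the filled fraction of that hull, so the measured area is A ≈ SπD²/(4AR).

Substitute this into the morphology number:

MN = 2√A × S / (√π × D × AR) ≈ (S/AR)^1.5

Size has vanished, leaving only a ratio. Now consider the hyphae. When all are stunted, the edge is fairly smooth. When some patches resume normal growth, they push the hull outward and leave gaps between them. S can therefore fall just as the pellet becomes rounder. An imaginary pellet moving from AR 1.40 and S 0.91 to AR 1.20 and S 0.78 scores 0.52 both times. MN misses its recovery, and solidity reports a decline.

The ranking must therefore come from the separate measurements.

1. Inspect outlined images to set area cutoffs for debris, dispersed mycelium and pellets, excluding mats. Calculate the pelleted percentage as 100 × pellet area / total fungal area.
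2. Plot each measurement against concentration for both strains.
3. Find each gap from the matched parent and compare adjacent concentrations, with intervals based on flasks.
4. Where measurements disagree, examine pellet edges microscopically for healthy outgrowth, damage or faulty outlining.
5. Rank on the gaps in diameter, aspect ratio and pelleted percentage. Add solidity only if the images show that it follows recovery, and report ties, conflicts and remaining defects.
6. Compare the order with hyphal length and length per branch in young hyphae on agar.

The algebra holds for any roughly elliptical pellet. The patchy regrowth explanation rests on limited visual evidence from A. niger, so step 4 is your test of it in A. oryzae.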